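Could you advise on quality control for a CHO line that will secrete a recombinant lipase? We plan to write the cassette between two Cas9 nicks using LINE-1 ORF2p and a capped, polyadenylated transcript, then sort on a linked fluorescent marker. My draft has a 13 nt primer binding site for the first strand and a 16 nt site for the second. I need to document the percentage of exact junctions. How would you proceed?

Before making the RNA, extend both binding sites to around 30 nt. ORF2p is drawn to poly(A) and will extend a poorly paired flap, so it seems to initiate on the tail even when a perfect match is available. Your draft could leave half the first-strand junctions wrong, with a nearly flawless opposite end and a working marker. At 30 nt, about four in five may be clean without sacrificing yield, whereas 50 nt can reduce insertion.

Next, run independent transfections and sequence the two junctions as separate amplicons. Size-select and analyze generously, because alleles can gain tens of bases or lose 40–80 bp. For each end, report indel-free reads as a percentage of all reads passing quality filters.

Map common errors against the full transcript. Sequence from between the first-strand site and the tail, often with an A/T run, suggests tail priming. Tally deletions separately, and try other guides if they persist. Finish with long reads across the lipase cassette.

My estimates come from sparse human-cell evidence, so let your own CHO accuracy and insertion rates decide.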